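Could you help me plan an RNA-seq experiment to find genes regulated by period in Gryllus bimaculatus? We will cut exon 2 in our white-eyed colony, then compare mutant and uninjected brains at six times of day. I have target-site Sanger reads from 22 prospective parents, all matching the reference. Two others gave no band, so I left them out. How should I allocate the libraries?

Your gene list could miss real targets because some controls may already lack functional period. White-eyed stock can carry a large deletion that removes exon 2 and mimics a knockout. Carriers sequence as wild type because only their intact chromosome amplifies.

Before allocating libraries, retest both blanks at exons 1, 2 and 3 alongside an unlinked control. Losing only exons 2 and 3 suggests a homozygous deletion. Then quantify exon 2 in every parent against a single-copy autosomal reference. Breed those near 1, excluding those near 0.5. The allele is known from one colony, so validate this assay locally.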